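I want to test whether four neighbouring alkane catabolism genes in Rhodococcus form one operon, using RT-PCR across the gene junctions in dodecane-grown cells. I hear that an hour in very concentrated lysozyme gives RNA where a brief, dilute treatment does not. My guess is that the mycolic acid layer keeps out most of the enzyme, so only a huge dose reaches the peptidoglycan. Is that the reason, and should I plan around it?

Plan on the full treatment, but regard your explanation as a guess. A short exposure to 2 mg/mL at room temperature is reported to fail in one Rhodococcus species, yet that does not show that the whole dose or hour is required. Routine weakening of the wall together with the kit's chemistry could account for the success too.

The recipe is dependable either way. Put about 10 mg of wet cells into 100 µL of 40 mg/mL lysozyme for 1 h at 37 °C, then use RNA Solo columns. Visible rRNA bands nearly always result, including from n-alkane cultures. Don't try to breach the envelope with steel beads instead, because they seldom give bands.

For your question, broken RNA could erase a real junction product, while genomic DNA could create a false one. Choose preparations with 23S:16S near 1.5 and digest them with DNase. For each junction, run a reaction lacking reverse transcriptase and a genomic DNA positive control.

Use the full hour and dose, and score co-transcription where the junction product depends on reverse transcription.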